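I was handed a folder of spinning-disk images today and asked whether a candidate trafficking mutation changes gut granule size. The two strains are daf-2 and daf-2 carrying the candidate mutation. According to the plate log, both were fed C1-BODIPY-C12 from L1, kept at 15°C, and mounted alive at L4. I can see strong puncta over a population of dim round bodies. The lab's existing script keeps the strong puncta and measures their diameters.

I need to settle the stage before naming anything, because that determines what the brightest signal means. The daf-2 genotype makes me think of newly formed dauers, where the bright bodies are mostly lipid droplets. With those animals, this script would report droplet sizes under the wrong name, and I would want matched glo-4 mutants to see whether the pattern remained without gut granules.

But the log says L4, grown at 15°C. These worms developed without entering dauer, and at their stage gut granules label strongly while droplets label weakly. The genotype alone gives me no reason to change that reading, so I will use the script as it stands.

I will check that both strains were acquired with the same settings and that the puncta are not saturated, since saturation would distort their diameters. Then I will apply one threshold throughout, inspect a few outlines by eye, and calculate a median diameter for each worm. My summary will compare those medians and describe the objects as gut granules in live, dye-fed L4 larvae.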